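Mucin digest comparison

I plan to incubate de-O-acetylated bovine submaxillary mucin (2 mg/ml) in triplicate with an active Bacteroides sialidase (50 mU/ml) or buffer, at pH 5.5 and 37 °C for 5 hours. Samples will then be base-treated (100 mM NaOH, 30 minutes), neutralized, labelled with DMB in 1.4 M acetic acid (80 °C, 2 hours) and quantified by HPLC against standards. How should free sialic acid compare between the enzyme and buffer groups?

Let's follow the bound sialic acid through the buffer tube, since the comparison depends on it staying bound. DMB reacts only with the free sugar, and we expect the enzyme to release plenty, because the obstructing O-acetyl groups are gone. What else could break that linkage?

Five hours at pH 5.5 and 37 °C should release very little, roughly a few percent at most. The NaOH step is also a minor concern, because it removes esters while sialic acid glycosides tolerate base well. It might detach some O-glycans, but their sialic acid would mostly remain linked.

Then we reach the labelling, with the mucin still in the tube. A standard way to release total sialic acid is 2 M acetic acid at 80 °C for about three hours, and we are using 1.4 M at the same temperature for two. We are effectively running that hydrolysis, with DMB present to capture the product. To preserve a clean comparison, it would have to release only a small fraction of what the enzyme does. As a rough estimate, it will instead release half to nearly all of the bound pool. Subtracting the buffer value won't rescue us, because the enzyme and acid draw on the same finite supply.

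So we should expect both groups to read high and fairly similar, with perhaps a modest excess in the enzyme group, even though the true free sialic acid after digestion is much higher with enzyme. To see that difference, we should pass the digests through a roughly 10 kDa filter before base treatment and label only the filtrate. Labelling at 4 °C for about 48 hours, with standards treated identically, is an alternative. A separate, deliberately acid-hydrolysed aliquot gives us the total, so we can report the fraction the enzyme released.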